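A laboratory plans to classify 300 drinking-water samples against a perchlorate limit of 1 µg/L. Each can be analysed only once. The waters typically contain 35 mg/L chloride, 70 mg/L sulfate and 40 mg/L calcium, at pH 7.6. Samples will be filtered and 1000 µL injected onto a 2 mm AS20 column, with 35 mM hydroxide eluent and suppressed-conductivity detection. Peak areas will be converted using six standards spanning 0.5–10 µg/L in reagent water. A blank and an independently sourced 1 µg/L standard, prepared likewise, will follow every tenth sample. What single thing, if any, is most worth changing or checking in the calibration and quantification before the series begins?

The detector gives me total conductivity, and the perchlorate result is whatever area the software assigns above a drawn baseline. At 1 µg/L, a 1000 µL injection contains 1 ng, or about 10 pmol. The same injection carries about 1 µeq of chloride and 1.5 µeq of sulfate, plus bicarbonate, so I am looking for a tiny peak behind several hundred thousand times as much anionic charge.

Would that overload the column? Its capacity is, from memory, several tens of microequivalents, so gross overload seems unlikely, and perchlorate is retained well beyond those ions. But even a modest matrix tail or some peak broadening could move an appreciable part of so small a peak into the baseline, though results on such losses in ordinary drinking water are mixed across laboratories. A sample just above the limit would then give the same area as a standard just below it.

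A coeluting anion could cause the opposite error, although the AS20 separates perchlorate from the familiar aromatic sulfonate interferent, and nothing here suggests another. Calcium will not appreciably bind or precipitate perchlorate, and pH 7.6 is harmless. General drift, contamination and a faulty stock should show in the blanks and independent standard, while the calibration range brackets the limit adequately.

That leaves the response in real water. Every calibrant and check is in reagent water, so they could all agree while the samples consistently read low. I cannot tell the size of that bias from the composition alone, and with one analysis per sample I cannot go back and spike the borderline ones.

Before starting, I would measure recovery at 1 µg/L in a representative water containing these salts and bicarbonate, running replicate spiked and unspiked portions through the same filtration and integration. If recovery is adequate for classification, the calibration can stand; otherwise I would prepare the standards and recurring check in that matrix. Undetected matrix bias, most plausibly producing false passes, is the risk worth checking.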